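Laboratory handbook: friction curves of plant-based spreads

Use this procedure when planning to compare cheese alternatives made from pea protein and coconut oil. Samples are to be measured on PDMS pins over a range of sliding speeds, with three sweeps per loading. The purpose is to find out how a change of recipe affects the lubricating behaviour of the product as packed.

In model rennet casein and palm fat spreads on PDMS, the boundary peak falls and narrows after the first sweep, to an extent that varies with recipe. Pea protein spreads may behave differently, so use these steps as a starting point that also tests for the effect.

1. Put a fresh 1 g aliquot on clean surfaces for every replicate, because only a new loading supplies unsheared product.
2. Record three sweeps and retain them all. Dropping the first would discard the only one that starts on intact material.
3. Average each sweep number separately across aliquots, since an overall mean would conceal any change.
4. Compare the three means with the replicate scatter. This shows whether your product drifts.
5. If the first peak is higher, clean the surfaces and run fresh product on the same pins. Should that peak fail to reappear, condition the pins and retest, because running-in can mimic a change in the sample.
6. Pool sweeps that agree within scatter. Otherwise, report the mean first sweep for the packed product and tabulate the others separately.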